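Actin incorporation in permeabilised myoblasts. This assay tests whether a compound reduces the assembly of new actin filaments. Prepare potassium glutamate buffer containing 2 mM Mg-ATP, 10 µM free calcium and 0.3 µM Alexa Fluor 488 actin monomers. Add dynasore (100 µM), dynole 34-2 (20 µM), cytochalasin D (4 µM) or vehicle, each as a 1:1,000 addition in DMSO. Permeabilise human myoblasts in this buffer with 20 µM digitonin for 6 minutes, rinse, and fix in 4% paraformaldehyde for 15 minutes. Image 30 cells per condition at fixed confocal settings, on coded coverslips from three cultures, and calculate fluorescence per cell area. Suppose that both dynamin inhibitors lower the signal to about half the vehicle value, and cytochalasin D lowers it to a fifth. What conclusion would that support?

Labelled monomers enter the permeabilised cells and are retained through the rinse mainly when they join filaments. At 0.3 µM, actin is above the critical concentration for barbed ends (roughly 0.1 µM) and below that for pointed ends (roughly 0.6 µM), so the signal chiefly reports barbed-end growth. Cytochalasin D caps those ends, and its 80% reduction confirms that most of the fluorescence represents assembly.

The comparison is fair because every condition receives 0.1% DMSO and the same labelling time, imaging is coded and uses fixed settings, and dividing by area allows for differences in cell size. Treating the cytochalasin-resistant fifth as background, the inhibitors lower the remaining signal from 80 units to 30, a fall of roughly 60%. Statistics should use the three cultures as the replicates.

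Both inhibitors can act on targets other than dynamin. Their different structures make a shared side effect less likely, though assigning the mechanism to dynamin would take knockdown or similar genetic evidence. This assay asks only whether a compound reduces assembly, and that answer is the same whichever protein mediates the effect.

The result supports the conclusion that dynasore at 100 µM and dynole 34-2 at 20 µM each reduce new actin filament assembly in permeabilised human myoblasts, lowering incorporation to about half the vehicle value, a smaller effect than that of cytochalasin D.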